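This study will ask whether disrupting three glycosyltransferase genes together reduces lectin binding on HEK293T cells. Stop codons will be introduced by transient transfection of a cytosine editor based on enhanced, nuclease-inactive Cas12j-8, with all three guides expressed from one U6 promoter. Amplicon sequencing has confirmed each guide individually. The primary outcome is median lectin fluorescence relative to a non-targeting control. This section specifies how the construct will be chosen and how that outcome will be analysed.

The default construct will contain three repeat-spacer units and a terminator, without tRNAs or ribozymes. Loss of RuvC activity prevents array processing in vitro, but that does not justify extra elements here. In HEK293T cells, plain arrays support editing comparable to single guides.

Because the evidence covers few spacer combinations, the construct will be qualified before staining. Replicate transfections will compare it with each guide alone and the three plasmids mixed, using identical amounts of editor and total guide DNA. Array-to-control ratios will be calculated at each stop-creating base.

Agreement with the mixture within replicate variation will qualify the array. A shared deficit against single guides will prompt examination of dose and editor competition. A deficit confined to the array will prompt exploratory changes to spacer order or addition of a terminal repeat or 3′ ribozyme, followed if necessary by internal processing elements.

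Fluorescence with the qualified construct will be divided by that of the same-day control. Ratios will be reported with confidence intervals and per-site editing, since partial editing dilutes the phenotype.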